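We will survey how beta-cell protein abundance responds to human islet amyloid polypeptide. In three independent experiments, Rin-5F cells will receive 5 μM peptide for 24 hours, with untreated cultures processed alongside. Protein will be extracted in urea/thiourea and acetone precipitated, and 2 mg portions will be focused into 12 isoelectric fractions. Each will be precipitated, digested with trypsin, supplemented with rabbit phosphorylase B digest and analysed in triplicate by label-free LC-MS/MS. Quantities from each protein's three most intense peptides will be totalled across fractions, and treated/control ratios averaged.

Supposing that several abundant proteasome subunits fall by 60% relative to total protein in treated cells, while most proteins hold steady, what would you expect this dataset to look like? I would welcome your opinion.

The straightforward expectation is that most proteins will cluster around a treated/control ratio of 1, while the affected proteasome subunits will sit near 0.4, or about −1.3 on a log2 scale. Equal protein loading measures abundance relative to total protein, which is how the supposed decrease is defined.

What could undo this is uneven recovery or detection. Two precipitations and a focusing step offer opportunities for loss, and label-free intensities drift between runs. However, a protein that always precipitates poorly, or a peptide that always ionizes weakly, is affected in both groups, so that bias largely cancels in the ratio. To erase this decrease, or create a similar one in a stable protein, the error would have to be about 2.5-fold, selective for particular proteins, and aligned with treatment across independent experiments.

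Little here would produce that. The cultures are processed alongside one another, and 2 mg is enough material to keep adsorption losses proportionally small. Totalling across fractions largely accommodates proteins that shift between neighbouring fractions. The phosphorylase B digest allows correction for injection and instrument response, although it cannot track losses before its addition. Variation in those earlier steps will appear as scatter among the three experiments, which are the true replicates, while the triplicate injections improve measurement precision. For abundant proteins with three strong peptides, a rough expectation is variation of a few tens of percent, well short of a 2.5-fold change. Proteins near the detection limit will be noisier and sometimes missing, but these subunits are far from that range.

The straightforward reading therefore holds. I would expect a large central cloud of essentially unchanged proteins, widening at low intensity, with the affected proteasome subunits clearly below it at roughly 0.4 in each experiment, reflecting their real decrease in the cells.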